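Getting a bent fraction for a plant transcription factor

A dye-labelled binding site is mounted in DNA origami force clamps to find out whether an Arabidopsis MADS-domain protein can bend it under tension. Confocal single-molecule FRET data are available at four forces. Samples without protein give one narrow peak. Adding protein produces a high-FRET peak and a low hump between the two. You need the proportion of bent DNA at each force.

Leave the hump unassigned until you have tested the protein without origami. Some background appears only when both are present, so a clean protein-free sample cannot exclude it.

Record the same labelled site as a free duplex, with and without protein, matching buffer, concentrations and burst selection. This also locates the unbent and bent peaks. Add a zero-force clamp by cutting the spring strand.

If the hump is missing from the duplex but persists on origami across forces, including zero, and across sequences and proteins, treat it as carrier-associated background. Estimate its area from normalised histograms with well-separated outer peaks. Fit protein-containing samples with unbent and bent Gaussians plus a middle Gaussian held at that area. Omitting it can distort the main peaks, and freeing it can absorb real signal.

Calculate f = A_bent/(A_bent + A_unbent). Inspect the residuals, repeat with other plausible fixed areas, and report the component with its controls.

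If the hump also occurs on the duplex, or tracks force or added factors, leave its area free and investigate dye effects, a real intermediate or fast exchange.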